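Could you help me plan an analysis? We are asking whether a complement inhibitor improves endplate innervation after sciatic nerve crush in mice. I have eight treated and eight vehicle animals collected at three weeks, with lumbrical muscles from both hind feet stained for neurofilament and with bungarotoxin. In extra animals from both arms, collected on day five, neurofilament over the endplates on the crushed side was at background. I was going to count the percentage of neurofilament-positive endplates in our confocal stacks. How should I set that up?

Your count suits this experiment. Counting positive endplates misleads when damaged neurofilament remains as stained fragments, which can happen within hours of antibody and complement injury. In that setting, you would need to score continuous branching. Your day-five tissue shows that the old terminals had cleared in both arms, so staining at three weeks represents axons that have grown back. Go ahead as follows.

1. Ask someone to code the files so that you know neither treatment nor side. Confirm that staining and acquisition settings were consistent.
2. Select at least 100 endplates per side in each mouse, sampling systematically across the muscles with only bungarotoxin displayed. Exclude any that run outside the stack.
3. Measure background in nearby muscle that has no axons. Fix one rule for calling an endplate positive, using uncrushed and day-five tissue as your positive and negative references.
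4. Apply that rule to every selected endplate. Check the individual planes so that an axon merely passing above or below is not counted as contact.
5. Calculate percentage innervated = 100 × positive endplates / all selected endplates, separately for each side of each mouse.
6. Verify that the uncrushed sides are almost fully innervated. If they are not, investigate antibody penetration and imaging depth before going further.
7. If you want to describe partial reinnervation, also measure the fraction of each endplate's area covered by neurofilament. Interpret it against the uncrushed side, since even healthy neurofilament covers only part of an endplate.
8. Decode the files and compare the crushed sides, with eight values per arm. Plot every mouse and report the difference with its confidence interval.

Describe the result as anatomical reinnervation at three weeks. A claim that those junctions work would also need a functional measurement, such as nerve-evoked muscle force.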